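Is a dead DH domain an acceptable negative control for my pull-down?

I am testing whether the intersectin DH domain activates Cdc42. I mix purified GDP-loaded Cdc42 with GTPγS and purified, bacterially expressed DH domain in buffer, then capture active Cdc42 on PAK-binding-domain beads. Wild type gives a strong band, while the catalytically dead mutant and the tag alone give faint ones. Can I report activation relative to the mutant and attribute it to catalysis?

Yes, that reading is sound for your setup.

Dead DH domains become doubtful controls when they are overexpressed in cells. There, active non-muscle myosin II binds Dbl-family GEFs through the DH domain and restrains them. A dead fragment can compete for myosin and raise Cdc42-GTP, apparently by freeing endogenous GEFs, so normalizing to it can conceal real activation. Results vary among labs, and anyone working in cells should check by comparing the mutant with a tag-only control.

Your reaction is assembled from purified proteins in buffer. It contains neither myosin nor a reserve of inhibited GEF, so the mutant has nothing to release. Go ahead with the standard analysis.

1. Use equal molar amounts of the two fragments, and confirm them on a stained gel, so that concentration cannot explain the difference.

2. Keep Cdc42, GTPγS, magnesium and temperature identical. Choose an incubation short enough that spontaneous exchange stays low.

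3. Stop the reactions together on ice with excess magnesium, and give all samples the same bead volume and washes.

4. Include GDP-loaded and fully GTPγS-loaded Cdc42 to establish the bottom and top of the assay's range.

5. Quantify unsaturated bands, subtract local background, and calculate R = captured Cdc42 / input Cdc42 for each tube.

6. Report R(wild type) / R(dead) across independent reactions, with its spread. If the mutant band is too faint to measure reliably, report the difference as a fraction of the fully loaded control, because a tiny denominator makes fold changes unstable.

7. Show the tag-only lane alongside, so readers can see that the mutant is at background.

You have no need for blebbistatin or a myosin co-immunoprecipitation here. The extra signal with wild type can be attributed to nucleotide exchange catalyzed by your fragment.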